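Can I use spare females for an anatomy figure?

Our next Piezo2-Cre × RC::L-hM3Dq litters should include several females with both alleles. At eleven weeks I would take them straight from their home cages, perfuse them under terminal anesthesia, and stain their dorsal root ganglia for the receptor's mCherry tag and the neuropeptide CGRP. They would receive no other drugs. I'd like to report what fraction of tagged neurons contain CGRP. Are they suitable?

Yes, they are. The hazard with this genotype comes when the engineered excitatory receptor hM3Dq is activated in a living female. In young adults of your cross, its agonist clozapine N-oxide kills females at the usual 1–3 mg/kg intraperitoneal dose, although males survive. Far smaller doses, or spinal injection, leave females with labored breathing.

Your mice go from cage to perfusion without any agonist, so nothing triggers that reaction. You have no need for a dose pilot or for a virus to confine expression to one organ.

Fix, cryoprotect and section the ganglia as you normally would. Stain for mCherry and CGRP, with Cre-negative tissue to set the mCherry background. Sample the same spinal levels in every mouse, and count only neurons with a visible nucleus in sections spaced to avoid counting a cell twice. Divide the number of double-labeled neurons by the number of mCherry-positive neurons, giving one fraction per animal. Describe the tagged cells as Piezo2-lineage neurons, since the label also records past expression. Book the perfusions and use the females.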